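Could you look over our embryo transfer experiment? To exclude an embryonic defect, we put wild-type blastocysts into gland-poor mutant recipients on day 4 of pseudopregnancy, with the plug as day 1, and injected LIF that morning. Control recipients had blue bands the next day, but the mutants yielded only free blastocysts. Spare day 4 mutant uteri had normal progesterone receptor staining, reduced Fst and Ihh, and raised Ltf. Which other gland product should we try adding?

Try LIF a day later before buying another factor. Your transcripts suggest a blunted progesterone response, which can postpone receptivity despite normal receptor staining. Healthy donor embryos do not make an unprimed recipient respond to LIF.

1. Measure Ihh, Hdc, Fst and Ltf in pseudopregnant mutants on days 4 and 5 against day 4 controls. The evidence for a one-day lag comes from a single line, so this check matters. If the progesterone targets never recover, waiting is unlikely to help.

2. If day 5 matches best, keep your transfer schedule and give 50 µg LIF intraperitoneally at 09:00 on day 5.

3. Score blue bands and COX2 around embryos on day 6. Collect vehicle-treated mutant recipients that day too, since some may implant unaided.

4. If decidua remain poor at matched times after attachment, test longer priming through diapause, most simply in mated females of both genotypes. Remove the ovaries on the morning of day 4, and give 2 mg progesterone subcutaneously daily from day 5 until collection. Add 25 ng estradiol subcutaneously and 50 µg LIF on day 9, then examine attachment on day 10 and decidua on days 11 and 13.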